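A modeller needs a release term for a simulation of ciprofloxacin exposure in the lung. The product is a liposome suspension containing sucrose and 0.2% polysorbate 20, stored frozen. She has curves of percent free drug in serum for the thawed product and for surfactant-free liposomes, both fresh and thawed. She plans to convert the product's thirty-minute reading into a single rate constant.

First separate the drug already free at time zero from the drug released afterward. Freeze-thaw with surfactant leaks a percentage B, leaving 100 − B inside. If a fraction f(t) of that remainder escapes, the assay reads

R(t) = B + (100 − B) × f(t).

Since R0 = B, rearranging gives the percentage of enclosed drug released by thirty minutes:

100 × (R30 − R0)/(100 − R0).

Expect roughly half the unfrozen value, because freezing crystallizes internal ciprofloxacin and only dissolved drug drives release. A constant fitted to R30 alone would disguise a burst and a slow tail as steadily fast delivery.

If surfactant changes only B, then f(t) = F(t)/100, where F is percentage release from the thawed surfactant-free control. Hence

R(t) = B + (1 − B/100) × F(t).

Overlay this on the product curve, since support for it is limited and in vitro. If they agree, simulate an immediate dose plus a slow reservoir. The derivation assumes dispersed vesicles, so do not extend it to polysorbate 80, which can agglomerate them on freezing despite sucrose.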